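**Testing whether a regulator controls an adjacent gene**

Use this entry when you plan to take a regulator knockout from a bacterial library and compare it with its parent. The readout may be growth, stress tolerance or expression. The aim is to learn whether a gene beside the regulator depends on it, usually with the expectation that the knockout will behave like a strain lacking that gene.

The target's closeness matters, especially when the genes are divergent. The deletion may include its promoter and start, as happens to yqhD in the Keio yqhC knockout, judging by that strain's primers.

1. Map the deletion first, using primer homology arms or both sequenced cassette junctions. Replicate assays cannot reveal an overlap.
2. Check both strands for neighboring coding sequences, promoters, and ribosome and regulator binding sites, because losing these can mimic lost regulation. A strain that spares them needs only the usual comparison and a cassette control.
3. Record an overlapping strain as a combined disruption. Cassette excision returns none of the deleted DNA.
4. Rebuild it within the regulator's coding sequence and sequence the junctions, to ensure that the intergenic region survives.
5. Assay both mutants with the parent and a target knockout for reference. Add an unrelated same-cassette knockout and knockouts of co-regulated genes to separate their effects.
6. Provide the regulator alone on a plasmid, since this should rescue a clean deletion but cannot fix a damaged target.

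Claim regulation only from strains with an intact target and control region.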